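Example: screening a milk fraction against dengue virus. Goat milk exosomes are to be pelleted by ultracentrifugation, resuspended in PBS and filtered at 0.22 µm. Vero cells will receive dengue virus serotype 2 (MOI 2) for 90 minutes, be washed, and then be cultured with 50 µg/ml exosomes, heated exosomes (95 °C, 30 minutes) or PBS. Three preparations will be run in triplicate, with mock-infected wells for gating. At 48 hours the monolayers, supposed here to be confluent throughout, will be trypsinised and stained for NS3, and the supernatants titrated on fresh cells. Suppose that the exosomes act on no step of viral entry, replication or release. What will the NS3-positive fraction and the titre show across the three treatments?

If this screen gave a false hit with tidy controls, the first thing I would suspect is cell loss. A preparation that killed cells, particularly infected ones, would lower both readouts, and heating might remove the toxicity, making it look like a heat-labile antiviral. Mock wells used for gating would not reveal that. However, even halving the titre this way would require losing or disabling roughly half the producing cells. At MOI 2, much of the culture should be infected, so killing on that scale would be hard to reconcile with monolayers that remain confluent throughout.

The other step those controls cannot see is what happens to released virus. The exosomes share the supernatant with it and travel into the titration. Interference with the fresh cells is excluded by your assumption about entry and replication, and serial dilution would leave very little material anyway. Direct damage to virions by co-pelleted milk components is conceivable, but it would have to inactivate half or more of the virus to register. Free fatty acids and soluble proteins are largely discarded with the ultracentrifugation supernatant, and nothing here suggests such activity at 50 µg/ml. Adding the treatments after adsorption and washing also gives every well the same starting infection.

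You should therefore see essentially the same NS3-positive fraction, well above mock, and the same titre with exosomes, heated exosomes and PBS, within ordinary assay variation. The screen should correctly report no antiviral effect.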